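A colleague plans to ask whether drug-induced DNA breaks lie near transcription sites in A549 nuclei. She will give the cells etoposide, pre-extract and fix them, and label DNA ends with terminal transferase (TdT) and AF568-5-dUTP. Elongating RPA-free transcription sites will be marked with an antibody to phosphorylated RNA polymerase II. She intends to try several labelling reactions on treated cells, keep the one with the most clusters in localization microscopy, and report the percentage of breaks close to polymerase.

The imaging plan is reasonable, but the selection rule needs replacing. With treated cells alone, she cannot distinguish a reaction that detects more damage from one that makes more background. Both would win her comparison, and either kind of cluster can sit beside a polymerase.

She may well see differences, because in this sort of preparation counts reportedly fall with less incubation time or more natural dNTPs. It remains an open question whether the signals lost are true breaks.

I recommend preparing etoposide-treated and untreated coverslips for every reaction. After fixation and permeabilization, her reference mix should be 94 µL of Click-iT TUNEL reaction buffer and 4 µL of the kit's TdT, with AF568-5-dUTP at 50 µM and dNTPs at 10 µM. The dNTP figure is ambiguous between each and all four, and she should initially read it as all four combined. The coverslips then spend 12 hours at 37 °C in high humidity. This mix responds to real breaks in a human cancer line, although it has not been shown to be the best choice.

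She should compare it with the same mix incubated for one hour, and with a 12-hour reaction containing 100 µM dNTPs. Each duration also needs a control lacking TdT.

Using one set of thresholds, she should count clusters per nucleus and calculate treated minus untreated. The reference mix stays if it clearly leads on that difference and its control is sparse. Failing that, she should take the leading condition with a sparse control, choosing the shorter when two are level.

Because damage can also produce nicks, any statement about double-strand breaks will need a Ku co-stain. I would approve the experiment with this pilot added, untreated cells in every batch, and the outcome changed from a percentage of all breaks to the increase in polymerase-adjacent clusters over untreated cells.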